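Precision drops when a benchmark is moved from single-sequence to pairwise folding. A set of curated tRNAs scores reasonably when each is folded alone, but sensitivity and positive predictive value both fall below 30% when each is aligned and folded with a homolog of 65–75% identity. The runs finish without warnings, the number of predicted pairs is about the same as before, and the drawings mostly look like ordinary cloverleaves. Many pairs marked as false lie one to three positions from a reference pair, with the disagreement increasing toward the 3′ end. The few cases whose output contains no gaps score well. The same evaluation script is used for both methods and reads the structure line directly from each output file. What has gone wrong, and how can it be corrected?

The script is almost certainly comparing alignment columns with ungapped sequence positions. Each gap shifts the numbering of everything after it, which explains the growing disagreement toward the 3′ end and the good scores for gapless cases.

Convert the predictions before scoring:

1. Parse the full structure line into pairs of alignment columns.
2. For each sequence, map columns to residue numbers by counting only non-gap characters.
3. Translate both ends of each pair, dropping the pair for that sequence if either end is a gap. Deleting gap columns before matching brackets can assign the wrong partners.
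4. Assert that the ungapped sequence exactly matches the reference, then rescore the existing outputs.

Try one poorly scoring tRNA by hand first. The offset at each end of a pair should equal the number of preceding gaps in that row. After the fix, gapless cases should score exactly as before, and the rest should generally match or beat single-sequence folding.

If some remain poor, check that the script uses the right alignment row, then inspect the D loop and variable arm for real misalignment. Keep exact matching while debugging, because allowing slippage would partly hide the error.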